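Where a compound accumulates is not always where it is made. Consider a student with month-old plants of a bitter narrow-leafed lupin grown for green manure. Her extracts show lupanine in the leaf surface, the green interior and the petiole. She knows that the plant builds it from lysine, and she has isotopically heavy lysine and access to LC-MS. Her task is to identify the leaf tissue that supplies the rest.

The decisive choice is to label before dissecting. Incubating each tissue alone seems attractive because it prevents exchange, but isolated lupin epidermis loses nearly all its alkaloids in a matter of hours. It can therefore seem unproductive despite being a major source. Any isolated preparation should be distrusted until its unlabeled alkaloid content has been compared before and after incubation.

Begin by detaching whole leaves and placing their petioles in 5 mM ¹³C₆,¹⁵N₂-L-lysine in water. Feed continuously under normal growth conditions, giving control leaves unlabeled lysine. Sample at least three leaves at each of 0, 6, 10, 18 and 24 hours.

As each leaf is harvested, peel its lower epidermis and immediately freeze peel and remainder separately in liquid nitrogen. The remainder retains the upper epidermis. To sample mesophyll with some veins, fix a portion to a slide upper side down, freeze it on dry ice and scrape the exposed tissue.

Next, measure unlabeled and fully labeled lupanine at protonated masses of 249.196 and 266.240. Measure labeled lysine as well, using its deaminated fragment if that works better. Normalize to tissue mass and an internal standard, then calculate percent labeling as 100 × labeled / (labeled + unlabeled).

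Transport continues in a whole leaf, so interpretation requires three checks. First, a source should tend to lead in both labeled abundance and percentage before the product spreads, although existing pools affect percentages. Second, that lead should not be explained by a richer supply of labeled lysine. Third, independent evidence must address rapid import. Use quantitative PCR for lysine decarboxylase and copper amine oxidase in fresh fractions, or mass spectrometry imaging at 6 and 10 hours.

These conditions rest on limited evidence, so pilot them in each new line. Low-alkaloid plants may give weak signals, and downstream alkaloids may need longer feeding. Leaves that will not peel require imaging or laser microdissection.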